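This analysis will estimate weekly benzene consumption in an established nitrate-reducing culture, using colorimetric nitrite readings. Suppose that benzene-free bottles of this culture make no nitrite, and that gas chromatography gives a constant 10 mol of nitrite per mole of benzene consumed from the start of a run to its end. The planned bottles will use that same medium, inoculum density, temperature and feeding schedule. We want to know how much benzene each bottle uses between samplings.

We will divide each nitrite increase by 10, so that a rise of 0.30 mM corresponds to 30 µM benzene consumed. Such a conversion fails in one heavily diluted enrichment in vitamin-supplemented medium, where cells grow and roughly 0.5 mM nitrite forms before benzene is touched. Here, however, the benzene-free bottles produce none, and direct benzene measurements establish a constant yield throughout the run under identical conditions. The conversion is already calibrated for these bottles. Weekly consumption will be reported from nitrite as planned, with no background subtracted.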